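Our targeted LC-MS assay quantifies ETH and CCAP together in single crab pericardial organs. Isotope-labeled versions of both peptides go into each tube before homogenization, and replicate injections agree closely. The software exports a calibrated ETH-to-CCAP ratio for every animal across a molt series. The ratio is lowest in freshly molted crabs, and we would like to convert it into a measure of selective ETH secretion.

Follow a peptide from animal to detector. Its signal is the product of its store S, the fraction D captured by dissection, and the efficiency of extraction and detection. Labeled standards correct the last factor, but they enter after dissection. What remains is:

Measured ratio = (S_ETH/S_CCAP) × (D_ETH/D_CCAP).

The second factor reliably cancels only when both peptides occupy the same places or the organ is whole. CCAP runs throughout the organ, whereas ETH clusters on the anterior and posterior bars, which tear away readily near the molt. D_ETH can sink to about 0.05 while D_CCAP stays high. The instrument then reports, very precisely, something close to 95% depletion from an unchanged store.

To isolate the first factor, bring both D values close to one. Check the bars under the microscope before homogenizing, admit only complete organs, and list exclusions by stage. Estimate how far the second factor can fall by running trimmed and whole organs from one stage. Establish secretion separately in staged hemolymph.

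For extracts never checked, D is unknown. Present recovered amounts, acknowledge possible tissue loss, and calculate no secreted fraction.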